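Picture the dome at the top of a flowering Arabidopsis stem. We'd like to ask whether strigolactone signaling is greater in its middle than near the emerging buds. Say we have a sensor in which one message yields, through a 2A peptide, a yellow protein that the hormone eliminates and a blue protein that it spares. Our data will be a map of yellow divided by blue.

Would a low middle prove strong signaling? It wouldn't, because one reporter of this design reads low there with no degron whatsoever. That remains unexplained, and we don't know whether our sensor does it too.

So we build a twin that the hormone cannot degrade, dropping the degron and keeping everything else. We image and process both alike, align their centers, scale each image by its average ratio, and compare. Wherever the twin is uniform, we trust the sensor. Wherever the twin also drops, we seek a separate line of evidence before saying that signaling is strong.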